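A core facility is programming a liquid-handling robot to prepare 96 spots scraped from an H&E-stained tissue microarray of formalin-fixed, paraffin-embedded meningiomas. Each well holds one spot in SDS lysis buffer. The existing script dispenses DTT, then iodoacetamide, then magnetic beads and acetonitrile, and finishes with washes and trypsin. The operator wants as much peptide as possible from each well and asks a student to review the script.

**1. What should change?**

Move bead binding and washing to the start. Bind in about 70% acetonitrile, wash twice with 70% ethanol and once with acetonitrile, and resuspend in ammonium bicarbonate. Reduction, alkylation and digestion follow.

**2. Why does the order matter?**

Whether pipetted by robot or by hand, DTT and iodoacetamide in crude H&E lysate can cost up to 80% of the peptides. Eosin is suspected, though evidence is limited.

**3. How would you verify the change?**

Run spare tissue through both scripts and quantify peptides fluorometrically. Washing first should bring stained samples close to matched unstained ones.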